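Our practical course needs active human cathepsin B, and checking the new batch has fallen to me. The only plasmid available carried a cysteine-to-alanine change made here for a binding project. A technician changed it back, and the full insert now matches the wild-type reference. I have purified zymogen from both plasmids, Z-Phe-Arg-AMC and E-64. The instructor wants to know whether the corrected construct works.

Does putting a cysteine back call for special treatment here? It would if the starting protein were a naturally inactive paralog, whose other substitutions might leave a revived enzyme unstable or insensitive to E-64. Our insert matches wild-type human cathepsin B throughout, though. The sole change has been undone, so I should expect normal behavior and use the normal test.

I will activate it by our standard procedure and preincubate aliquots for fifteen minutes with either 10 µM E-64 or vehicle in assay buffer containing DTT. Then I will add Z-Phe-Arg-AMC and record initial slopes, including a substrate blank and a mock activation. The alanine protein makes a convenient extra negative control. After subtracting the blank, I will divide the inhibited slope by the vehicle slope.

The batch passes if it cleaves well and E-64 removes nearly all of that activity. If a substantial rate remains, I will check the inhibitor stock and look for a contaminating protease before giving any to the students.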